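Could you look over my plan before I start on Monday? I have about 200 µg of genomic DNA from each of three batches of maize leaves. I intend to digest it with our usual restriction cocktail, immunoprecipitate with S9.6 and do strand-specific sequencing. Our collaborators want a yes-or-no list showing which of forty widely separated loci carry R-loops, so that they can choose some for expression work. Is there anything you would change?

Go ahead with the restriction cocktail. It causes trouble when peak edges are read as the ends of R-loops, because those edges mostly fall at restriction sites. That kind of project calls for mung bean nuclease, at 5 U in 100 µl overnight at 37 °C, to remove the displaced strand and cut junctions while sparing hybrids. S1 would be a poorer choice there because it can shift boundaries. Your collaborators only want presence or absence at well-separated loci, and you have ample DNA, so wide peaks will serve.

1. Digest each batch as usual, check completion on a gel and purify the DNA.
2. Save some as input, and treat a matched portion with RNase H.
3. Run the S9.6 pull-down on treated and untreated portions, then make your usual stranded libraries.
4. Score a locus as positive when it is reproducibly enriched over input and that enrichment disappears with RNase H.

Send them each locus with its strand and enrichment, and label the negatives as not detected.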